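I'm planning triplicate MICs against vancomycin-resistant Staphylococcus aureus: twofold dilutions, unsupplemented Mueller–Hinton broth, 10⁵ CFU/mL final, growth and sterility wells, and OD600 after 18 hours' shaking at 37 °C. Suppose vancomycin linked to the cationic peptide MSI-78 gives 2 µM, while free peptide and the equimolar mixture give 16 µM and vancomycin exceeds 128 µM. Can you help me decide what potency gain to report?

OD600 responds to light scattering, so a clear well means that the inoculum failed to grow to visible density. A cationic conjugate could aggregate with broth components or clump bacteria, but precipitate would add turbidity and raise the apparent MIC. Clumping would have to hide a grown culture at 2, 4 and 8 µM to create this advantage, which is unlikely and would leave visible deposits.

The medium deserves consideration because unsupplemented Mueller–Hinton broth is usually low in calcium and magnesium, which can flatter cationic peptides. However, the free peptide and mixture experience the same conditions, the broth already contains substantial monovalent salt, and S. aureus lacks the outer membrane where divalent competition matters most. Added cations might shift the absolute MICs, but erasing the gain would require them to weaken the conjugate eight times more than its parent peptide. Nothing here suggests that.

If linkage contributed nothing, the conjugate should behave like the equimolar mixture and inhibit at about 16 µM. The mixture matches the peptide alone, showing no detectable benefit from unlinked vancomycin, so it is the appropriate benchmark. Comparison with vancomycin gives more than 64-fold, but the peptide alone already beats vancomycin by more than eightfold against this resistant strain, so that figure would credit linkage with activity already present.

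The gain to report is therefore eightfold on a molar basis, from 16 to 2 µM, over both free MSI-78 and the equimolar mixture, taking the mixture as 16 µM of each component and the conjugate as one-to-one. Three dilution steps exceed the usual one-step variability of an MIC. The statement should name the strain, unsupplemented broth and shaking incubation, and list vancomycin separately as greater than 128 µM. It supports a benefit from covalent linkage, without establishing that vancomycin's target binding has been restored.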